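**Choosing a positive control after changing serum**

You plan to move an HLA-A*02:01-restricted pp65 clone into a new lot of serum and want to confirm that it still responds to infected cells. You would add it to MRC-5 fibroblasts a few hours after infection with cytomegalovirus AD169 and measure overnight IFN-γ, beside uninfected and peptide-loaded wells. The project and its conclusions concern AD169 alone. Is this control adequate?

**Assessment.** Yes. Fibroblasts stimulate pp65-specific T cells strongly early in AD169 infection, which makes them a suitable positive control.

Trouble arises when that response is taken as a promise about a clinical-like strain. A clone of this kind can produce nothing above background when first placed on fibroblasts 48 hours after TB40-BAC4 infection. Not every laboratory or design gives that result, so anyone changing strains should pilot their own stock, timing, dose and effectors. Your control and your experiments both use AD169, so you are carrying nothing across strains.

**Action.** Infect at your usual dose and add the clone at the planned early time. Keep that interval the same between runs, because the pp65 signal from AD169 declines as infection advances. Compare the infected wells with the uninfected ones, and use the peptide-loaded wells to confirm that the clone can secrete IFN-γ. No additional strain or schedule is needed. If both positive conditions give their customary response over a low background, accept the serum and continue.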